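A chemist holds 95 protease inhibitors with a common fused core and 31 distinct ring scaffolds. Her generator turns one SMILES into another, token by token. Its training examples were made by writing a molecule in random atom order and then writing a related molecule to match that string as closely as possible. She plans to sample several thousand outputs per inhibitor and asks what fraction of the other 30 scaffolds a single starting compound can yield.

The telling detail is that training targets were aligned to their sources. Such pairs often agree at the start and diverge later, so a left-to-right decoder should learn to copy first and edit afterwards.

Every scaffold she seeks contains the core. Hence, for one output, P(success) = P(core kept) × P(another known scaffold, given core kept). Leading with a substituent, as canonical or randomly rooted strings often do, threatens both factors. Leading with the core should improve both, and randomised training makes that ordering familiar.

She should therefore match the core, shuffle atoms with RenumberAtoms, and write with canonical=False. Using _smilesAtomOutputOrder, she keeps one string per inhibitor that opens with the core and completes it earliest. This provides most of the gain. Forcing those opening tokens during decoding raises the first factor further, provided variable positions stay free. She then samples at temperature 1.2, divides the distinct other known scaffolds recovered by 30, and averages over inputs.

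Because this mechanism is inferred, she should verify on a subset that retention and recall exceed those from canonical and randomly rooted strings.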